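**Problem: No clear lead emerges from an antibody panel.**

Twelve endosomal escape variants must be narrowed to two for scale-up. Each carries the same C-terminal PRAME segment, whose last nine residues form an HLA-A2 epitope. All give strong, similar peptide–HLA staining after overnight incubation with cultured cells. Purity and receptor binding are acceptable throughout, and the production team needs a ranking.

Most people first lower the dose to separate the variants. That may only rank background, because an epitope at the very end of a fusion can load surface HLA without entering cells.

Reclone with 13–16 native residues after the epitope, keeping about 15 before it. The tail blocks outside loading and requires cytosolic cleavage, while tails under seven may go unprocessed. These lengths rest on one epitope, so test several, requiring staining after 18 hours at 37 °C and none after 3 hours at 4 °C. Then rank the panel again using the best tail.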